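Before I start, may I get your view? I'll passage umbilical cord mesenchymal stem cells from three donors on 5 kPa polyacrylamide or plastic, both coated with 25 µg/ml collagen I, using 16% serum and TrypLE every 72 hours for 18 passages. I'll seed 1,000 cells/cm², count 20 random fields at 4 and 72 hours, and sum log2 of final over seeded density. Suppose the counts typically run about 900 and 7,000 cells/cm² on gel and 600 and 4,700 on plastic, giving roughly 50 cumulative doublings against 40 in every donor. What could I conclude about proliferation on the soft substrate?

Summing log2 of final over seeded density is a convention suited to established cultures in which nearly every seeded cell attaches and can divide. When two surfaces are compared, it silently assumes that any initial loss is the same on both. These primary cells do not meet that condition, since the four-hour counts show 90% attachment on gel and 60% on plastic.

Using seeded density, the gel gives log2(7,000/1,000), or 2.81 doublings per passage, and plastic gives log2(4,700/1,000), or 2.23. Closing the ten-doubling gap over 18 passages would require about 1.5 times better attachment on gel, and 900 against 600 is exactly that. Using attached cells, the gel gives 7,000/900, a 7.8-fold increase, and plastic gives 4,700/600, also 7.8-fold. Both amount to about 2.96 doublings in 68 hours, a doubling time near 23 hours. The same attachment difference is added at every passage, so its consistency across donors does not make it evidence of faster division.

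The four-hour count could itself mislead if cells on plastic merely attach later. Rescuing the original reading would require most of the missing cells to attach after that count and then grow. Mesenchymal stem cells usually attach to collagen within a few hours, so this is unlikely, and counting floating cells and recounting at about 12 hours would check it.

These numbers would show no proliferative advantage on the soft substrate. Attached cells undergo roughly 53 net doublings on either surface, and the apparent 50 against 40 comes from better attachment or early survival after reseeding. The gel does give about 1.5 times the yield per passage, which is useful, although surface chemistry and collagen presentation could contribute as well as stiffness. Doublings should be calculated from the four-hour counts, with attachment efficiency reported separately.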